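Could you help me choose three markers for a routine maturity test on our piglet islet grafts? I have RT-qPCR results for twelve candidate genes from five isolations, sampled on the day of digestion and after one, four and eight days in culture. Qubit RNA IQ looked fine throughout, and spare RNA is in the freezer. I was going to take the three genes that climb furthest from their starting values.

Fresh islet preparations carry acinar cells, whose RNase probably cuts the RNA you harvest. Those cells are mostly gone by day 3, so later RNA amplifies better, and your biggest climbers could simply be the most fragile transcripts. Assume your first two harvests have an RNA integrity number (RIN) near 2 or 3 until you show otherwise. IQ can remain reassuring in such material.

First, put the spare RNA on a TapeStation. Treat RIN of at least 7 as good, 5 to 7 as doubtful, and anything lower as grounds for exclusion or recollection.

Next, plot raw reference-gene Ct at equal input against RIN to check that cutoff. Add the IQ scores, including those of your worst tubes. The case against IQ is still thin, and this will show whether it detects damage in your hands.

Then rank the genes using only harvests of adequate, matching integrity, which may leave day 4 versus day 8. Normalizing cannot be trusted to rescue the earlier ones, because transcripts decay unequally. List RIN and exclusions by day alongside your chosen markers.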